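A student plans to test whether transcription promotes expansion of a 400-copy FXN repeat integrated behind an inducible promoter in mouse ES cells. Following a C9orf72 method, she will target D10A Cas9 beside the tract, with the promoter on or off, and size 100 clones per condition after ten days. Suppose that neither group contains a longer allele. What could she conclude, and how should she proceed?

Model answer. The design tests a modifier of an event whose trigger was established on another substrate. Triggers that act through cellular repair do not always transfer, and if the event never starts, two negative groups say little about what regulates it.

Here the trigger is a nick and the modifier is transcription. Nicks lengthen the C9orf72 hexanucleotide, but for reasons still unknown they may produce no detectable expansion at the FXN and TCF4 triplets. She could conclude only that this treatment expands fewer than about 3% of clones in either condition. Calling transcription irrelevant, or the tract incapable of growth, would be unjustified.

She first needs a working baseline. The best starting point at FXN is one double-strand break about 15 bp from the repeat, delivered as wild-type Cas9 ribonucleoprotein, using about 120 pmol of protein and 230 pmol of guide per two million cells. This leaves most tracts unchanged and can add 100–240 copies in about 3% of clones. Because findings differ among laboratories, she should check it by screening 200–300 colonies, with untreated subclones as controls and long reads to confirm gains. She should then use her measured rate to size the on-versus-off comparison, which will address break-induced expansion specifically.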